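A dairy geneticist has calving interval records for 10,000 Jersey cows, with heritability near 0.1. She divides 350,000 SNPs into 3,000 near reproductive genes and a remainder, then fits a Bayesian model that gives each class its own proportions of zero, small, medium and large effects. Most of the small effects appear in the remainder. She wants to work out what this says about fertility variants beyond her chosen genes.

Begin with one annotated causal SNP, so that y = xb + e, with standardised genotype x. An outside SNP with correlation r to x can mimic a fraction r² of its contribution. With N animals and residual variance σ², the true SNP's expected log-likelihood advantage is approximately

D = Nb²(1 − r²)/(2σ²).

BayesRC's smallest component has 0.0001 of the genetic variance. Here b²/σ² is therefore about 0.00001, and D is at most about 0.05. The data barely distinguish the cause from its substitutes, and the remainder supplies many substitutes. It follows that

fitted outside effects = real outside effects recovered + leaked effects.

Given thousands of causes, the last term can be a few hundred or a few thousand. That range rests on idealised cattle simulations, and its variation is not understood. Reading the left side as missed biology sets the term to zero, while dismissing it all assumes the opposite. She must measure it for her own data.

1. Obtain the left side by averaging counts per class and component over independent chains. Their agreement cannot exclude leakage, because all face the same small D.
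2. Compute enrichment as (inside count/3,000)/(outside count/347,000), using non-zero effects. Leakage pushes it down.
3. Set real outside effects to zero by simulating phenotypes on these 10,000 cows, at heritability 0.1, with all causes inside the same annotation. Refit replicates. Everything fitted outside is now leakage, making this the essential reference.
4. Move increasing fractions of causes outside, refit, and report every scenario matching the observed table. An all-inside match means the counts establish neither outside signal nor complete capture.
5. Convert counts to variance with weights 0.0001, 0.001 and 0.01. Discount outside counts or variance only where simulated leakage is substantial.
6. Since D grows with b² and 1 − r², give more credit to well-supported large outside effects weakly correlated with annotated SNPs. Sum inclusion probabilities over 50 kb windows to collect shared signal.
7. Compare validation accuracy with a class-free model, as enrichment does not guarantee better prediction.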